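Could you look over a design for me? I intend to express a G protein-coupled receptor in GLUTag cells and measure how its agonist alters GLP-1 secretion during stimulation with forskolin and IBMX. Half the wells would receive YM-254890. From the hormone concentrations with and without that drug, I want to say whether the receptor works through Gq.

Change the background stimulus. YM-254890 suppresses forskolin/IBMX-evoked secretion in these cells even without an introduced receptor. That can make a stimulatory receptor seem Gq-dependent or conceal relief from an inhibitory one, and it persists at 100 nM.

Use the phorbol ester PMA at 300 nM, whose response YM spares. Pretreat with 100 nM YM or vehicle for 15 minutes, then stimulate for two hours in 1 mM glucose. Under each pretreatment, include unstimulated, stimulus-only and stimulus-plus-agonist wells of both control and receptor-expressing cells.

Confirm that YM leaves the stimulus alone and that your receptor's effect is visible, since PMA can weaken it. If it vanishes, try 50 mM KCl, which largely escapes suppression on limited evidence and needs both checks too.

Calculate agonist secretion as a percentage of stimulus-only secretion within each pretreatment, keeping the raw values in view. PMA might mask a Gq contribution by activating protein kinase C downstream. With that caveat, report a clear, unchanged effect as not requiring Gq, and a diminished one as supporting Gq involvement.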